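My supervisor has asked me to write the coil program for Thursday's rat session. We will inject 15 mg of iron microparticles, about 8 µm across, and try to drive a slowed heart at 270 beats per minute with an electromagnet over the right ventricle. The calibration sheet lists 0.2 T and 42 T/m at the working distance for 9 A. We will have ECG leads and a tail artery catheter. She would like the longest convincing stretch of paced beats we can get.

Asking for the longest stretch makes me want to guard the iron, either by idling at a few amps or by keeping the magnet on for most of the cycle. Either would leave me with a well-filled ventricle and next to no paced beats. As I understand it, the muscle probably responds to how abruptly it is deformed. I have to let go of the particles so that they can land on it again, and some will wash away while I do.

That gives me a program in two blocks. The loading block delivers an unbroken 9 A during injection and for 45 seconds afterward. The pacing block delivers rectangular 18 A pulses. My period is 60,000 / 270, or about 222 ms, so I will spend 40 ms on and 182 ms at 0 A. Should she want a lower rate, only the pause gets longer.

On Wednesday I need to establish that off really means off. I will watch the actual current on the oscilloscope and confirm that the core has low coercivity. Inductance multiplied by 18 A and divided by driver voltage estimates each edge, and around 20 ms will do.

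During the session I will count arterial pulses that stay in step with the magnet, because the ECG will be distorted. I should warn her that twenty seconds would be a very good run and that five would be unsurprising.

If capture starts and then dwindles, I will suspect washout. Checking that would take unwashed cryosections of hearts frozen before and after pacing, each with a magnet in position. If we try some other waveform and it never captures, I will go straight back to my short pulses and empty pauses on the same injection. Beats returning would show that the iron had been there all along.

I should not call this program optimal. Little is known about intermediate pauses or tiny idle currents, and the impact mechanism is still an inference.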